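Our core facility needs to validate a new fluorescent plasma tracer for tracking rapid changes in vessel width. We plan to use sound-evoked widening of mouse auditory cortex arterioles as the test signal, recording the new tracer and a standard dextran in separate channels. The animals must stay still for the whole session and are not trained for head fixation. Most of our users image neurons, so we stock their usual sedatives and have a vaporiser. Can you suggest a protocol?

Run the validation under isoflurane alone at about 1%, and leave chlorprothixene out. That sedative is tempting because isoflurane relaxes vessels, yet it can remove almost the entire dilation you need as a test signal. Wide-field neuronal responses would still look fine, and your tracers would merely agree on a flat line.

Light isoflurane has little effect on resting width and leaves a delayed, often amplified response. Resist turning it up just for steadier images, since dilation is said to decline past roughly 1.5%.

Keep induction short, wait for a stable baseline, and identify arteries in the responsive area, for example with dual-wavelength intrinsic imaging. Deliver white noise for 2 seconds at 80 dB, recording long enough to capture the late peak and recovery. For each channel, average the trials, subtract baseline diameter from peak diameter, divide by baseline and multiply by 100.

Published experience is scant and inconsistent, so first establish that the dextran channel shows dilation well above silent-trial variation. Only then compare the tracers, and do not present these amplitudes as normal awake values.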